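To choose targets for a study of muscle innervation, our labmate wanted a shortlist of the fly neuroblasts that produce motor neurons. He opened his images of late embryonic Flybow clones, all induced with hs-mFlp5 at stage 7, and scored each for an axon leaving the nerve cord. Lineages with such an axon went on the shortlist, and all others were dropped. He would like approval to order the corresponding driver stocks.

Every clone came from a stage 7 shock, which makes his exclusions unsafe. The reporter apparently recombines after delamination from the neuroectoderm, frequently once the neuroblast has already divided. First-born motor neurons such as aCC and RP2 can therefore be absent from their own clones, while late-delaminating lineages may barely be sampled.

Before ordering, he should supplement his stage 5–8 material with separate embryos shocked at stage 11 and compare which lineages each set supplies. He should reject a candidate only when its dye-labeled reference lineage also lacks motor axons.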